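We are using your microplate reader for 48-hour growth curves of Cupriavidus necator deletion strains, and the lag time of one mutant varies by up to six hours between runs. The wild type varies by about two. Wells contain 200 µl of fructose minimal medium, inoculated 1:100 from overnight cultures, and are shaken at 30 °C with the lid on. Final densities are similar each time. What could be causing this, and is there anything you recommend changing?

The likeliest cause is variation in the overnight cultures. A slower mutant may still be growing one day and stationary the next, and a 1:100 dilution carries over differences in both cell number and condition.

1. Standardize precultures first. Start from fresh colonies, passage once in fructose minimal medium, harvest at a consistent exponential OD, and inoculate at OD600 0.05.
2. Limit evaporation and temperature effects by prewarming the medium, filling outer wells with water and randomizing strain positions.
3. Check early raw readings for jumps from lid condensation. If your model allows, heat the lid 1 to 2 °C above the plate.

To confirm, compare young and old precultures at matched OD on one plate. If variation persists after standardizing, test several mutant colonies for a mixed stock or suppressors.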